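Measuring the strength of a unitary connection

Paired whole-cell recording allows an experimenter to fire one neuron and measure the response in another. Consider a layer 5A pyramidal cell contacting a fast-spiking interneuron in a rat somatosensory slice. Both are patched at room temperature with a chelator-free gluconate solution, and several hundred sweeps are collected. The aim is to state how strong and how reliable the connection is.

Averaging every sweep probably overstates both properties. Presynaptic dialysis apparently raises release probability here, so EPSPs almost double over 20–30 minutes as failures and paired-pulse ratio decline. Report early and plateau values separately, timed from pyramidal break-in.

To locate the drift, hold the interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, replace only the interneuron. The replacement that restarts growth marks the likely source. Test this directly, because the evidence is limited and related synapses differ: the layer 2/3 equivalent does not drift.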